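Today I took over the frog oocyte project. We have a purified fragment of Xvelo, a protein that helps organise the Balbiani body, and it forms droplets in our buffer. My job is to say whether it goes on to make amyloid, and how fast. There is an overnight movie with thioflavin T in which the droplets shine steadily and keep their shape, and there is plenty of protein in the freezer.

A quick verdict of "amyloid immediately" or "amyloid never" could be wrong either way. Fresh droplets can shine without fibrils and look no different once fibrils form. I don't know whether Xvelo behaves this way, so I will check by logging whole-sample dye fluorescence from mixing until it plateaus. After blank subtraction, my half-time is when a clear rise gets halfway from the fresh value to the final one. I will call it conversion if electron microscopy also shows new, unbranched fibrils, however steady the movie looks.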